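A response that reaches its maximum early cannot distinguish a little activity from a lot. Honeybees trained on a scent mixture may extend their tongues equally to every ingredient, although they learnt some better. A strong smell probably triggers even a feeble memory, and dilution can expose the difference. Any forceful test risks flattering a weak performer.

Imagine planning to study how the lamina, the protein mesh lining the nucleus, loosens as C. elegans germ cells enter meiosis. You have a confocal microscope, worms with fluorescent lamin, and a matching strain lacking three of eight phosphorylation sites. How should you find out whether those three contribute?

This change leaves part of the machinery working, which may satisfy a forceful test. The customary one, stripping loosened lamin with detergent, resembles the strong smell. The five remaining sites, like the feeble memory, might deliver a full response and make the other three look dispensable.

In the few mutants examined, lamin can wash out normally yet largely fail to move from the nuclear rim to the interior. So alongside extraction, image unextracted gonads through the middle of each nucleus. Calculate rim-to-interior brightness after subtracting background, and compare early meiotic with mitotic nuclei in each gonad. The ratio normally falls. A reliably smaller fall than in wild type implicates your sites, whatever the detergent shows.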